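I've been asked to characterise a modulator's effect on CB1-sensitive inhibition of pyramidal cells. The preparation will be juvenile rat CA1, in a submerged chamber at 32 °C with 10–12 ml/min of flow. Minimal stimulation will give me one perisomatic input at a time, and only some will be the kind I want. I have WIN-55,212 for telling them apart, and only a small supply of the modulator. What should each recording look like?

I need the input's identity before I spend any modulator. Putting WIN at the end, as though it could never wash out, would use up my supply on the wrong synapses. These are the conditions in which a short exposure does reverse, so I can lead with it.

I'll take 5 minutes of baseline and run 1 µM WIN for 2 minutes by the timer. I mustn't chase a plateau or give a second dose, since recovery is only established for one brief pulse. I'm looking for a fall of around 40%. At one stimulus every 10 seconds I won't have many sweeps, so I'll average them with the failures left in and compare them with baseline stretches of matching length.

Then I'll simply wash, with no CB1 antagonist. It should take about 5 minutes, but my criterion is a stable return to the starting amplitude, and a cell that never meets it is out.

When an input has both dipped and recovered, I'll apply the modulator and measure its effect against the restored baseline.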